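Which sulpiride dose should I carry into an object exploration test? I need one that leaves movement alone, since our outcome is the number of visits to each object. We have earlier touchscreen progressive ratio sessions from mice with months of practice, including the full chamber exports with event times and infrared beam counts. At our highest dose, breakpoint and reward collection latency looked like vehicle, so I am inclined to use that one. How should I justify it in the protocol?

You can't justify it until you have analysed the beam counts. Spontaneous movement can fall under a dopamine antagonist while well-trained, cued responding holds. Collecting a reward is also a trained action, so normal latency can hide suppression. Your next test depends on spontaneous movement, and losing perhaps a quarter of it could masquerade as reduced interest in objects.

Divide each beam's count by session minutes, because sessions end when mice quit. Then compare each dose with its own vehicle sessions within each mouse, keeping front, rear and magazine rates separate. A fall confined to the front suggests altered task engagement. A fall throughout the chamber suggests motor suppression and disqualifies that dose, however normal breakpoint looks.

Choose a dose whose confidence intervals exclude a loss of activity large enough to matter. Match the injection delay too, since effects can change with a longer wait.

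The evidence for this difference in sensitivity is limited, so confirm your choice against vehicle in the empty arena, over the time window you will use.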